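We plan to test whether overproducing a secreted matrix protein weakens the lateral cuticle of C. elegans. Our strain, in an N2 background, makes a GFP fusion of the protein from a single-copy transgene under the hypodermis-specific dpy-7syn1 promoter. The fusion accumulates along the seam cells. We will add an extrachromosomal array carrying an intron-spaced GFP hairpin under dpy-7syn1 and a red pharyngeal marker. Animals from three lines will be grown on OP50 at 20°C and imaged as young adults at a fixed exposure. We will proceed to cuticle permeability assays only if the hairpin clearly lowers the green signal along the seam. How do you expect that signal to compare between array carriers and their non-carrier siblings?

Begin with where the green protein is made. It collects along the seam, but its message is transcribed wherever dpy-7syn1 is active. The hairpin uses that same promoter, so double-stranded RNA should appear in the cells making the target, at about the same time. Cutting the GFP portion of the message should reduce production of the whole fusion.

Does secretion offer an escape? It would matter if another tissue supplied the protein, but the shared promoter makes that unlikely. The place where the protein finally settles has no bearing on whether its message can be destroyed. The hypodermis is also responsive to RNA interference in N2, and a multicopy hairpin array should be ample against a single-copy target.

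Protein persistence is a more serious thought, since the hairpin cannot remove fusion already deposited. However, it should be active from embryonic stages onward, and the cuticle is rebuilt at each molt. Most of the material seen in a young adult should therefore have been made well after silencing began.

Arrays are lost from some cells, and a red pharynx does not guarantee inheritance throughout the skin. Yet much of the hypodermis is a syncytium, and silencing can spread between cells, so I expect mosaicism to vary the strength of the effect without erasing it. Three lines give reasonable protection against one poorly expressing array, and the red marker lies away from most of the seam.

Finally, non-carriers could inherit some silencing RNA from their carrier mothers. That would narrow the difference, but inherited silencing in somatic tissue should be weaker by adulthood than silencing from a continuously supplied hairpin.

I expect carriers to show clearly less green signal along the seam than their non-carrier siblings, probably in all three lines, with some residual fluorescence and variation between animals. I am quite confident of the direction and less sure of the size. Go ahead as planned, imaging the original fusion strain at the same exposure as one check that the siblings retain full brightness.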